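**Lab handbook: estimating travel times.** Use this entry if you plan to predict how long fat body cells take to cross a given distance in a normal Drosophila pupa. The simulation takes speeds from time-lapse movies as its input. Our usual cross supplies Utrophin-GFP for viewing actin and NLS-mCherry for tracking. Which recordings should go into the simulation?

1. Leave out Utrophin-GFP recordings. This reporter can slow these cells despite labelling them well, which would inflate predicted travel times. GMA-GFP can shift speed too.
2. Record nuclei alone when possible, because the simulation needs no actin signal.
3. If you need live actin, use LifeAct-GFP, which can label these cells without detectably affecting speed.
4. Compare any unchecked line with reporter-free siblings, using one nuclear-tracking mean per pupa, because lines can differ.
5. Admit its recordings only if the confidence interval for the difference excludes a bias that would matter to your prediction.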